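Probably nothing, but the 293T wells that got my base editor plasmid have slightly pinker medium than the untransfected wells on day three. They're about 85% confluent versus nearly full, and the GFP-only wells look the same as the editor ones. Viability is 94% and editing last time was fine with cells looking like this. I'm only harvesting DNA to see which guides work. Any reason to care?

No, that's what you'd expect. Transfection slows 293T growth a little, and fewer cells make less acid, so the phenol red stays pinker. Your GFP wells look the same, which points to the transfection itself rather than the editor, and 94% viability is healthy.

Day three is a good time to compare guides, so harvest as planned, taking an untransfected well along for sequencing background. If you rinse with PBS first, go gently, since 293Ts lift easily at that density.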